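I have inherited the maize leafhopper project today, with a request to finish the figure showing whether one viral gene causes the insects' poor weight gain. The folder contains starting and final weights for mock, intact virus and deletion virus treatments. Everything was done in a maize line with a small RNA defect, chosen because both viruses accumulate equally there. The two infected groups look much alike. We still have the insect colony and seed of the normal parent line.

I am tempted to write "no effect," but I do not know why either group is light. One could be refusing sap while the other is harmed by it. The maize defect might create that difference, and nothing in this folder tells me what happens in the parent.

So I need all three treatments in both lines, with titers checked. Intact virus in the parent will be my benchmark. I will wire separate adults for 12-hour feeding traces and inspect each half too, in case phloem intake drops late. The weighed nymphs, mocks included, will go onto healthy parent plants for another growth interval.

Against mocks from the same line, I will read less intake and a return to normal growth rate as deterrence. Full intake with no return will suggest toxicity. I will not force a label onto anything else.

If the deletion at full titer matches my benchmark, the trigger does not require this gene. If intact virus departs from the benchmark only in defective maize, I will report a latent activity separately. This reasoning rests on one aphid system, so my leafhoppers may show no switch at all.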